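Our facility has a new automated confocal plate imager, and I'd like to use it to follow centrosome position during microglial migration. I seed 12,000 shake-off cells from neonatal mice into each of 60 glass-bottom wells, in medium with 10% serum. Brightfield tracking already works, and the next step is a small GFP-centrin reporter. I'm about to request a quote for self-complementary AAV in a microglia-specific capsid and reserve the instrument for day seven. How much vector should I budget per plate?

Budget 3.6 × 10^10 genomes plus pipetting excess, but change the order to single-stranded AAV-DJ with a CBh promoter and move the booking to two days after addition. Your plan assumes that microglia resist standard capsids and express slowly. Serum-grown neonatal mouse cells take up DJ readily, whichever microscope you use, so custom packaging, mRNA and the extra five days should all be unnecessary.

Coat the wells with collagen IV and use DMEM, 10% FBS and 10 ng/mL CSF-1. At an MOI of 5 × 10^4, each well needs 12,000 × 50,000 = 6 × 10^8 genomes. With a 10^12 genomes/mL stock, that is 36 µL across 60 wells, best dispensed as a master mix. Complete imaging by the fourth day after seeding.

Expect a low signal that is similar between cells, with no measurable inflammatory marker induction. Reports from different labs conflict, though, so try a few wells at one-third, one and three times the dose. Check that your imager detects the centrosomes, and compare inflammatory transcripts against untreated wells.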